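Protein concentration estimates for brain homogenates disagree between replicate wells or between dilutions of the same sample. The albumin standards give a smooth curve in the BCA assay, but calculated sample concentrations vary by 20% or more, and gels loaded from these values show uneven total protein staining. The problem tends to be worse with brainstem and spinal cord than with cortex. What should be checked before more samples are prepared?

Check first whether the homogenates are cloudy or carry a floating white layer. The likeliest cause is myelin, which is abundant in brainstem and spinal cord and makes both sampling and the assay unreliable. A smooth albumin curve only shows that the reagents work on a clean protein.

1. Test for incomplete solubilization. Split an existing cord sample and a cortex sample, leaving half of each untreated. Bring the rest to 2% SDS, sonicate until no longer viscous, warm at 60°C for ten minutes, and spin at 16,000 g for ten minutes at room temperature. Collect the clear liquid, avoiding the pellet and surface film. Assay both versions in triplicate at 1:10, 1:20 and 1:40. Better agreement after treatment points to particles or stringy DNA.

2. Look for lipid interference. Turbidity adds absorbance, and some lipids also react in BCA, inflating the estimate. Read sample in reagent A without copper, where signal above the blank indicates scattering. Including 2% SDS in samples and standards reduces lipid interference.

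3. Check pipetting and range. Mix immediately before sampling, make dilutions from at least 5 to 10 µL, and use 25 µL per well. Remove bubbles and use only readings well within the curve.

4. Review the buffer. Scattered replicates suggest particles or pipetting, whereas a steady trend with dilution suggests interference or a poor curve fit. Reducing agents and high EDTA are the usual chemical culprits. Run a buffer blank, match the buffer in the standards, and use a quadratic fit.

Aim for replicates within 10% and corrected dilutions within about 15%, then confirm with a stained test gel before preparing more tissue. If disagreement persists, precipitate an aliquot with methanol and chloroform to remove lipid, redissolve it in SDS and assay again.

Existing samples can usually be rescued by adjusting loads from the test gel's total lane signal. Compare within each region, because cord and cortex have different band patterns even when equally loaded.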